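A marker is only known to exclude the cells it has been tested against.

Take mouse marrow grown with the factor FLT3L to produce dendritic cells, which present antigen to T cells. The accepted markers for one subtype also collect precursors that swallow antigen avidly but stimulate poorly. The dendritic cells get credit for an appetite that belongs to their companions.

Or take Ly6G, the standard label for mouse neutrophils. In the last stretch of the colon, the lining makes it too, so counting stained cells exaggerates inflammation. In both cases the staining is real, but the name covers too many cells.

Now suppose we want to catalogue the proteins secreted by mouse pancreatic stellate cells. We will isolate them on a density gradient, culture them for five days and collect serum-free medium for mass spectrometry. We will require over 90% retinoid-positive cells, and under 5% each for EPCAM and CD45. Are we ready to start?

Again, a short list of markers defines our population, and any unlisted cell that meets it will contribute under the wrong name. Retinoid is our Ly6G. Our counterpart to the precursors is mesothelium, the sheet covering the pancreas, which comes through the gradient probably because its density is similar. It can be a third of a preparation that passes all these tests, and its secretions would enter our catalogue as stellate products. Adding lipid or FABP4 staining won't expose it.

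So on collection day, co-stain a sister well for SCA1, marking stellate-type fibroblasts, and GPM6A, marking mesothelium. Run qPCR for the mesothelial genes Msln and Upk1b against the fibroblast gene Dpt. If mesothelium is appreciable, sort retinoid-positive, F4/80-negative, SCA1-positive cells, and repeat both tests before collecting any medium for analysis.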